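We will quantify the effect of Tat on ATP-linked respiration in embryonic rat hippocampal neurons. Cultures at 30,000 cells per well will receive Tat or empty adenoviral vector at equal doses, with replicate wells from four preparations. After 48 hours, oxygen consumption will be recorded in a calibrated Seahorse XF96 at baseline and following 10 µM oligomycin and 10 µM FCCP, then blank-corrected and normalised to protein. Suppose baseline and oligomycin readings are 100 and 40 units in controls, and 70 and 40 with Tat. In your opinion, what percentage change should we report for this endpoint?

The instrument senses oxygen disappearing from a small chamber above the cells, whatever is consuming it. So we can write baseline as ATP-linked respiration plus proton leak plus non-mitochondrial consumption. Oligomycin removes the first term, and we take the difference.

Could non-mitochondrial consumption mislead us, given that we have no rotenone and antimycin step? It contributes to both readings and cancels on subtraction. We can't divide the remaining 40 units into leak and other oxidases, but this endpoint doesn't require that.

Next, 10 µM is a generous dose of both drugs. FCCP at that level may depress respiration, but it arrives after the readings we need. Oligomycin should give a full block, and both groups settle at the same 40 units. To erase the difference, it would have to miss 30 units of ATP-linked respiration in Tat wells alone, which is implausible at this dose.

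Could Tat simply leave us with fewer living cells? Protein normalisation corrects for lost cells, although imperfectly if dead material stays attached. If that were the whole story, with no change in the surviving cells, both readings would shrink together: a baseline of 70 would go with an oligomycin reading near 28. We see 40, so the loss is specific to the oligomycin-sensitive part. If Tat did nothing at all, we would expect 100 and 40 again, since the vector dose is matched.

That leaves 100 − 40 = 60 units in controls and 70 − 40 = 30 units with Tat. We should report a 50% decrease in ATP-linked respiration relative to empty vector, whereas the 30% fall describes total baseline consumption. The result means that less oxygen is being used for ATP synthesis, which could reflect either impaired supply or lower ATP demand.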